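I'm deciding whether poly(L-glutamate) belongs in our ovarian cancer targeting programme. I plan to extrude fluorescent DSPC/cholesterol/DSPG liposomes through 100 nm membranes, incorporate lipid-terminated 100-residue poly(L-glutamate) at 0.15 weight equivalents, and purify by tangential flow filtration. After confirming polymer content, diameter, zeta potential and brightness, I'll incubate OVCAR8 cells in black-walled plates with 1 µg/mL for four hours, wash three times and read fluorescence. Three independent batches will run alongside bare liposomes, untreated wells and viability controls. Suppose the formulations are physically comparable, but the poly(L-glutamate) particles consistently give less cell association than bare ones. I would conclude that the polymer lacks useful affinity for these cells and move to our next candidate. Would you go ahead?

Before dropping the polymer, I want to work out what lower fluorescence would actually measure. Failed incorporation, dimmer particles and size differences are covered by your characterization. Filtration should remove most free polymer that could compete for binding, and viability controls address toxicity. Four hours with washing combines binding and uptake, but that suits a screen for cell association. I would therefore believe that these particular particles associate less.

My difficulty is the step from that formulation to the polymer itself. With chains of roughly 15 kDa, your loading corresponds to roughly 0.7 mole percent of lipid, or several hundred chains per liposome. Anchored at one end on an already anionic DSPG surface, they should extend outward as a hydrated, mobile layer. Such a layer can suppress the background adhesion of bare liposomes, much as PEG does, even when diameter and zeta potential look comparable.

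Any attraction between glutamate residues and cell-surface proteins is likely to be individually weak, so useful binding may depend on many closely spaced contacts. Poly(L-glutamate) adsorbed onto a cationic underlayer forms dense patches and short loops, which could support those contacts where separate, mutually repelling tails cannot. Your result would thus fit either a polymer without useful affinity or one presented in an unfavourable way. Measuring polymer content cannot distinguish them.

I would go ahead with two additions before making that decision. I would include the same liposomes layered with poly(L-arginine) and then unmodified poly(L-glutamate) to full charge reversal. I would also compare these with matched particles finished with another polyanion, such as polyacrylate, so that adhesion from the underlayer is not mistaken for targeting. If layered poly(L-glutamate) shows no advantage either, moving on is reasonable. I am fairly confident that testing only the end-anchored form risks discarding a useful candidate.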